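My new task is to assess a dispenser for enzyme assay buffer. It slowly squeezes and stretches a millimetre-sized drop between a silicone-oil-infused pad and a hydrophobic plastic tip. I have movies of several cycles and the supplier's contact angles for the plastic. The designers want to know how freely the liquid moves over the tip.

Oil could creep over the drop to the tip, but I shouldn't assume it lubricates. On partly wetted plastic it could form a pinning ridge, making the supplier's angle range too narrow. I'll plot radius and angle against gap for both ends. With pinning, the pad does nearly all the sliding while the tip's angle sweeps without plateaus, perhaps over twice its dry range. That expectation comes from coated glass, so I'll inflate and deflate a buffer drop on this plastic before and after oil contact. A widened range would indicate pinning.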